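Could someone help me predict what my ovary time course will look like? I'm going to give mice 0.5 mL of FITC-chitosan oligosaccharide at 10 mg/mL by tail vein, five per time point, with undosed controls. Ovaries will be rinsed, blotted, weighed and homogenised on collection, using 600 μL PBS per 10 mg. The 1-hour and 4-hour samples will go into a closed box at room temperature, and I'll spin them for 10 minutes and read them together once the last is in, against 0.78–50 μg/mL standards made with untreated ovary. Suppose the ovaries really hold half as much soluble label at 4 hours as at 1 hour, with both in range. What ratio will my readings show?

The asymmetry I notice is that the 1-hour homogenates wait about three hours longer than the 4-hour ones. If their signal faded, the ratio would move towards one. They would need to lose half their fluorescence to erase the difference, whereas a 10% loss would only move it from 0.50 to about 0.56.

I can't see a likely cause of a large loss. The closed box prevents photobleaching, and fluorescein and its thiourea linkage are reasonably stable for hours near neutral pH. Fluorescein does dim with acidification, but 10 mg of tissue in 600 μL of PBS is diluted about sixtyfold, so the buffer should hold the pH.

Could the label change form while it waits? Tissue enzymes might shorten the sugar chains, but the fragments would remain soluble and fluorescent. Cleavage could brighten a heavily labelled, self-quenched polymer, but short oligosaccharides ordinarily carry too few dyes for that to matter much. Some label could also bind to or leave the debris before spinning, but I would expect most of that exchange to happen soon after homogenisation in both sets, with little further drift in such a dilute suspension.

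I expect the 4-hour samples to read about 0.5 times the 1-hour samples, or about 2:1 the other way round, after subtracting the undosed background and converting through the ovary standards. The extra three hours in the dark should not materially change that ratio.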